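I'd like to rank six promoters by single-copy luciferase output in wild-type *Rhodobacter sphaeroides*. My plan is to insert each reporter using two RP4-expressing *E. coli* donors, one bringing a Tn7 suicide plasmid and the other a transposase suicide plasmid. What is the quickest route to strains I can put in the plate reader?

Add a conjugal helper strain carrying pEVS104 to your first matings. It looks unnecessary beside two RP4 donors, but without it you can get no colonies, as is known from one wild-type background, and with it integrants are recovered. Use diaminopimelate-requiring *E. coli* throughout, then select without that supplement.

Should colonies stay scarce, pre-express tnsABCD in the recipient from replicating pTNS++, mate in the reporter and cure the plasmid afterward. This gives substantially more integrants than your planned mating. Confirm the junctions by PCR, then rank the promoters by luminescence per unit of cell density.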